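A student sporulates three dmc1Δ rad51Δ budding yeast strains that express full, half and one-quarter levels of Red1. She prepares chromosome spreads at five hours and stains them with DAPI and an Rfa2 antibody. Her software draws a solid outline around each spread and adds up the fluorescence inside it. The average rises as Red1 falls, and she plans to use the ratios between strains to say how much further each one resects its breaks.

**Question 1. Why might her ratios exaggerate the change?**

A solid outline includes DAPI-poor regions, where RPA can collect in large clumps distinct from Zip1 polycomplexes. These are common even in rad50S cells, whose breaks stay unresected, so they do not measure resection. They also grow more frequent as Red1 declines, which should inflate her low-Red1 values most. Subtracting background leaves them in the total.

**Question 2. How should she redo the imaging?**

1. Stain a rad50S counterpart of each Red1 genotype in parallel. A break-free control could miss clumps that need breaks.
2. Select Zip1-positive nuclei, and check spindle separation to sample before prophase exit, since quarter-Red1 cells fail to arrest.
3. Keep the solid outline, and add a chromatin mask with its DAPI-poor holes left open.
4. Set clump cutoffs for large area and weak DAPI on the rad50S images, then apply them blind. A brightness cutoff could discard long tracks.
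5. Record the fraction of nuclei with clumps among at least 100 per strain, keeping those nuclei in the analysis.
6. On chromatin outside clumps, calculate summed intensity − (retained area × background per pixel).
7. Divide clump intensity by whole-spread intensity, both background-subtracted, to find the contamination. Its typical size is unknown.

**Question 3. What would justify a conclusion about resection?**

Corrected rad50S values should lie near baseline, and strain differences should persist when the cutoffs shift modestly. If either check fails, she should infer nothing about resection from the images. Even if both pass, masking is an unvalidated precaution, so tract length must come from a hotspot Southern blot. Resection smears the break fragment downward, while longer tracts destroy restriction sites and yield bands above the parental fragment. She should divide those bands by total lane signal, subtract the time-zero fraction, and measure break levels separately. Low Red1 really does lengthen resection, so agreement in direction cannot vindicate her original ratios.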